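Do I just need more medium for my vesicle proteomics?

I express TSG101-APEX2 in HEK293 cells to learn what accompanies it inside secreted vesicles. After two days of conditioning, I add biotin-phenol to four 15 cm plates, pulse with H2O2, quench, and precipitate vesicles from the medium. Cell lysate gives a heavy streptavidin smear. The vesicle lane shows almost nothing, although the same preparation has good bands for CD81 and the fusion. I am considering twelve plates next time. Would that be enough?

The telling detail is that your vesicles were still floating in culture medium when the peroxide went in. Under those conditions cells label well, yet vesicles carrying the fusion can come out blank, and concentrating them afterwards does not help. Dilution is the suspected reason, although cells or medium might also consume peroxide or quench radicals. Before adding plates, change the order so that you label a pellet.

1. Condition for about 48 hours using vesicle-depleted serum. Take off the medium before it meets any labelling reagent, and label the cells on their own.
2. Spin at 300 × g for 10 minutes and 2,000 × g for 20 minutes. Skip the 10,000 × g spin if you want larger vesicles too.
3. Ultrafilter to concentrate roughly tenfold, then pellet by polymer precipitation.
4. Cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Avoid dislodging it whenever you change solutions.
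5. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA with quenchers.
6. Probe about 25 µg per lane with streptavidin-HRP. You need a smear well above that of a no-peroxide pellet, however good the cells look.
7. Capture on streptavidin beads for mass spectrometry, looking for a strong eluate and faint flow-through. Process an unlabelled pellet too, because polymer brings down contaminants.

Confirm that the preparation contains the fusion, Alix and CD81 but no calnexin. If the fusion is scarce, look for pellet loss and then scale up. Treat hits as possibly co-packaged rather than directly bound, since a labelling radius near 20 nm spans much of a small vesicle.

This advice rests on narrow, qualitative evidence. No minimum vesicle concentration is established, and serum-free medium, concentrated suspensions or ultracentrifuged pellets would each need checking against their own no-peroxide control.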